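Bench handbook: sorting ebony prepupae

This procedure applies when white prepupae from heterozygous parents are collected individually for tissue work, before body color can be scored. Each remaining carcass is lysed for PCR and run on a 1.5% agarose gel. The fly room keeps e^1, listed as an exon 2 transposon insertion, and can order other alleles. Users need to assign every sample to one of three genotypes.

1. Before crossing e^1, amplify across its listed insertion in dark homozygotes. The site can look wild type, and laboratories report mixed results.
2. Drop that assay if a normal-sized band appears, because even a third primer cannot then separate homozygotes from carriers.
3. Prefer e^11 for loss of function. Its roughly 500 bp deletion is visible by PCR, and protein is undetectable although mRNA is elevated.
4. Map and flank the deletion, so that an 850 bp product becomes about 350 bp.
5. Require both bands from known heterozygotes, since the smaller can dominate.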